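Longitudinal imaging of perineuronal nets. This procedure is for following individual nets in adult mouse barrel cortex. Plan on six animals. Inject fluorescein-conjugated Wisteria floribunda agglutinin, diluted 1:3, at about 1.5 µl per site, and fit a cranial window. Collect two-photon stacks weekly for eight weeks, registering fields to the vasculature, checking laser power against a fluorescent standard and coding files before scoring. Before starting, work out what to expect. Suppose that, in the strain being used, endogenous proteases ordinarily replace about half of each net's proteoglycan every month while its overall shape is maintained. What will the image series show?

Expect the same nets to reappear around the same cells, with much the same shapes, while their fluorescence fades over the eight weeks.

The injection labels the material present at the start. Once free lectin has cleared, newly deposited proteoglycan is largely unlabelled. If label leaves with the old material, roughly half the initial signal will remain at four weeks and a quarter at eight. Lectin dissociation and fluorescein bleaching would speed the fading, while rebinding would slow it. Faint nets may drop below detection late in the series even though they are still present.

Could bound lectin shield the nets from proteases and make them look artificially stable? It binds sugars on the chondroitin sulphate chains, whereas the proteases cut the core proteins, so any protection would be indirect and is unlikely to be complete. More decisively, nets in this strain keep their shape during normal turnover. Shielding could slow the dimming, but the persistent outlines are what untreated nets would have anyway.

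Score each net's position and shape against the vascular map, and record brightness separately. Do not count gradual dimming as net loss or convert it directly into a turnover rate. A persistent outline shows that the structure endures, even as roughly three quarters of its proteoglycan would ordinarily be replaced over the series.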